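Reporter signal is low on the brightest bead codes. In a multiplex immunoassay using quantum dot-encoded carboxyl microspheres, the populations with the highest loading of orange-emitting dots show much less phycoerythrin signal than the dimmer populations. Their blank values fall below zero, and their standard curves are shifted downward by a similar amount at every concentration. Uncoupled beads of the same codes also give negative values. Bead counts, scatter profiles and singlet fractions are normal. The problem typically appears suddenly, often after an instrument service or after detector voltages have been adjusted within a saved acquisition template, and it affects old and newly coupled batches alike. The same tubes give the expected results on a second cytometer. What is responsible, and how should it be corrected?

The cause is almost certainly overcompensation. The saved matrix no longer matches the detector gains, so too much orange dot spillover is subtracted from the phycoerythrin (PE) channel. This error scales with code brightness, regardless of analyte concentration.

1. Confirm by viewing uncoupled beads with compensation off. The negative medians should disappear.
2. Run instrument QC and finalize the voltages.
3. Recalculate compensation using undyed beads, the brightest uncoupled beads for each single dot colour, and PE-only beads.
4. Check that all uncoupled codes give similar PE medians near zero.
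5. Reanalyse affected files if uncompensated data were saved, or otherwise reacquire.

If the offset persists, have the filters checked and use the second cytometer meanwhile. Lock the corrected template, and repeat compensation after every service or voltage change.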